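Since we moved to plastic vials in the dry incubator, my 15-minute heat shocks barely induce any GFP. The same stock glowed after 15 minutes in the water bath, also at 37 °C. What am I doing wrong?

Your flies almost certainly aren't reaching 37 °C for long enough. Air transfers heat far more slowly than water, plastic insulates, and the food takes a long time to warm. A vial can need 20 to 30 minutes or more to approach the set temperature, so your shock is probably over before it has properly begun.

The simplest fix is to go back to the water bath. Push the plug down and immerse the vial until the water is above the plug's lower edge, so that nothing can crawl up to a cooler spot, and weight the rack to stop it floating. Plastic warms more slowly than glass, so allow 20 to 30 minutes initially.

If you need to use the incubator:

1. Start with 60 minutes, and compare 45 and 90 minutes to find the shortest shock that gives good GFP and survival.
2. Improve the heat transfer. Keep a beaker of water in the incubator overnight and stand the vials in it, which gives you nearly water bath timing. Otherwise, space them out in an open rack, since packed cardboard trays warm very slowly.
3. For adults, tip them into prewarmed empty vials with a piece of damp filter paper, which avoids heating the food and stops them drying out.
4. Check the actual shelf temperature and keep the door shut. Induction falls considerably just a few degrees below 37 °C, but avoid turning up the dial to compensate, as prolonged exposure above about 38 °C starts to kill them.

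To confirm the cause, put a thermometer probe in a dummy vial where the animals would sit, time how long it takes to reach 36 °C, and add your 15 minutes to that. Run one water bath vial alongside, and score everything after the same recovery at 25 °C, typically three to six hours. If that vial is also dim, check the bath temperature, your microscope settings and the stock.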